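A quick look at yeast exposed to both mating pheromone and concentrated sorbitol suggests that each cell answers only one signal. In fact, many are dead, for reasons nobody has established. They stop making fluorescent reporters and can glow red on their own, while survivors can answer both signals.

The difficulty extends well beyond yeast. Whenever a stimulus also harms its responders, the resulting pattern mixes response with injury, and more replicates merely make that mixture more convincing.

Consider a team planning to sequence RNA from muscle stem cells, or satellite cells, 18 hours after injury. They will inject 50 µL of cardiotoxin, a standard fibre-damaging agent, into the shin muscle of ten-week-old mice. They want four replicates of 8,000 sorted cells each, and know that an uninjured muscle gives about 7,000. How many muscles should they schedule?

Two per replicate sounds ample, but assumes that the stem cells come through unharmed. Like the yeast, they are exposed to the treatment that is supposed merely to rouse them. The team would probably run short, and could mistake lagging survivors for normal early activation. Excluding dead cells, which helps with yeast, cannot restore either numbers or timing.

Volume has to be settled before the schedule. With the common alternative, 1.2% barium chloride, 50 µL causes massive loss by 18 hours and delays division, and even 10 µL removes about half the cells. Cardiotoxin shows the same volume effect. The gap closes later, so successful healing does not validate an early experiment.

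The team should pilot 10 µL alongside uninjured muscles, then divide 8,000 by a conservative yield. Borrowing the barium planning figure of 1,800 suggests five muscles per replicate, or twenty altogether, to be revised once their own counts are available.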